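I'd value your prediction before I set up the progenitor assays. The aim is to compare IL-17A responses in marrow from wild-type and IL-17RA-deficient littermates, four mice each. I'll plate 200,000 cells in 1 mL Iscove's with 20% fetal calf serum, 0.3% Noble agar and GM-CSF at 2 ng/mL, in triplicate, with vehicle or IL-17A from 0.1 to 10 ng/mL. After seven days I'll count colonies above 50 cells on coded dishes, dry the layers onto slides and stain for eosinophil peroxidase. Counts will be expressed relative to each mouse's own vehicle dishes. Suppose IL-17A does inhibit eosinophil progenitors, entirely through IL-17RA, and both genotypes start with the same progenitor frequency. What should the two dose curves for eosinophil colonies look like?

Let's start with what earns a count. A progenitor has to divide about six times, and its descendants have to contain eosinophil peroxidase. We lose a colony if IL-17A kills that progenitor, blocks its differentiation or slows it enough to finish below 50 cells. If IL-17A did nothing, we would see both genotypes stay near 100% of vehicle.

Could GM-CSF hide the inhibition by protecting the cells or driving them too hard? It would have to cancel the signal almost completely, or keep nearly every inhibited clone above the threshold. At 2 ng/mL we have an ordinary colony-supporting dose, and eosinophil colonies tend to be small at seven days. A clone that would reach roughly 100 cells drops out after losing little more than one division. GM-CSF might alter the depth of suppression, but we have no particular reason to expect it to erase the inhibition you are assuming.

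Could something else give our signal? GM-CSF grows mostly neutrophil and macrophage colonies, and myeloperoxidase can react with the same substrates. The usual cyanide-resistant eosinophil stain separates these, so we should use the stained colony count, because total colonies could behave differently.

So we expect the wild-type curve to start at 100% and fall as IL-17A rises, probably levelling off as the response saturates. The information given doesn't fix its midpoint or floor, and it needn't reach zero. The IL-17RA-deficient curve should stay flat at about 100% from 0.1 to 10 ng/mL. Raw vehicle counts should be similar between genotypes, and normalising within each mouse will absorb modest differences in plating efficiency. That separation would show receptor dependence, although with whole marrow the responding receptor could be on the progenitors or on neighbouring cells.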